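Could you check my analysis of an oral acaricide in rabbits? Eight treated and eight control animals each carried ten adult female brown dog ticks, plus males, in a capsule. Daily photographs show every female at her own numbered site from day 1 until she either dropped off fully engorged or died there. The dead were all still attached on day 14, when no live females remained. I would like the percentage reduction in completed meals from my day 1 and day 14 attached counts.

Subtract each rabbit's final count of attached females from its first, just as you intended. That calculation overstates efficacy when feeders go unseen or late attachments hide departures, as happens with tiny larvae. Your photographs account for every female from the first count and show that each departure followed a full meal, so the difference equals completed feeding. Average it for control rabbits (C) and treated rabbits (T), and report 100 × (C − T) / C. Use rabbits as the replicates and show their individual values.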